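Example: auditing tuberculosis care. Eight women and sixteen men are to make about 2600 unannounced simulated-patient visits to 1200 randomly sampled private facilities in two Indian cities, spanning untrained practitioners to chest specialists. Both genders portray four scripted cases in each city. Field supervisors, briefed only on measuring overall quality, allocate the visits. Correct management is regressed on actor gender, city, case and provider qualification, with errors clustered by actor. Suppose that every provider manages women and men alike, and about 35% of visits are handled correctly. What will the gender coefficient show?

A simulated-patient audit fixes the symptoms and history by script, so women and men present the same clinical problem. The gender coefficient compares how often they are managed correctly after accounting for city, case and provider qualification. If providers treat both alike, a systematic difference can arise only if the actors perform differently or one gender is sent to better providers.

Because supervisors allocated the visits without formal randomisation, the second possibility deserves a moment's thought. Sending more women to chest specialists would not be enough, since qualification is in the model, as are city and case. Women would have to be steered consistently towards better or worse providers within those categories. The supervisors do not know that gender is being compared, have little means of knowing how a given provider will perform, and use both genders for every case in both cities. There is no reason to expect such sorting on a scale that matters.

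What remains is sampling noise. With roughly 870 visits by women and 1730 by men, and a 35% success rate, the standard error of the difference is about two percentage points, or somewhat more if individual actors differ, which clustering allows for.

The gender coefficient will therefore be close to zero, probably within a few percentage points, with a confidence interval that very likely includes zero. Women and men will both be managed correctly in about 35% of visits.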